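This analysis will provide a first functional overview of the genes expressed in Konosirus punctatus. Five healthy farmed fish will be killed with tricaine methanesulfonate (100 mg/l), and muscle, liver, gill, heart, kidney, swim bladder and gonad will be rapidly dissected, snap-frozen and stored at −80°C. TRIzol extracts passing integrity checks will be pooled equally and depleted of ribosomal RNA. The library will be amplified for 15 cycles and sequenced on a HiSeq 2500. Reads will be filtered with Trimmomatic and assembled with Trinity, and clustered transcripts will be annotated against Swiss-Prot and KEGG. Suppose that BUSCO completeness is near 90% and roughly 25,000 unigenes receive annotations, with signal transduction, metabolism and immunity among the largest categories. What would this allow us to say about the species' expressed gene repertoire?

This result would give us a broad first catalogue of the genes expressed across these seven tissues of healthy K. punctatus, with about 25,000 annotated unigenes and extensive representation of signalling, metabolic and immune functions. BUSCO completeness near 90% would indicate that most conserved genes had been recovered at close to full length, and the leading categories are those expected of a vertebrate tissue pool that includes liver, kidney and gill.

Some reads could come from gill microbes, parasites or handling. To alter this overview, however, they would have to generate thousands of annotated unigenes. The material is rapidly frozen tissue from healthy fish, the gut is excluded, and gill, the only directly exposed organ, supplies about one-seventh of the RNA, nearly all of it from the fish itself. Foreign sequences should therefore be a small minority, too few to account for the main functional categories or the recovery of conserved genes.

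We will report the categories as counts of annotated sequences in the pooled tissues, which describe the variety of functions present and do not measure pathway activity. The unigene total will be treated as a count of assembled sequences, since one gene can yield several. On that basis, the assembly will serve as a functional reference for the species and a source of candidate genes for later expression studies.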